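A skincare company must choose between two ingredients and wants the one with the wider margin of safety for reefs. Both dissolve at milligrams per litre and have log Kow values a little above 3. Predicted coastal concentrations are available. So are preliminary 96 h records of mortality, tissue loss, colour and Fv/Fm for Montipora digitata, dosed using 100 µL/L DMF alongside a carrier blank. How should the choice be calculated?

Define the margin as M = E/P, where P is predicted exposure and E is the lower of the bleaching EC50 and the LC50. The procedure follows from what produces E.

First, E describes everything in the vessel. With DMF present, it is the ingredient's effect on a solvent-exposed coral. Writing it as k × E₀, where E₀ is the solvent-free value, shows that the solvent cancels from the ratio of margins only if both ingredients share the same k. That is untested.

The blank cannot supply k, because it contains neither ingredient. It cannot even show that the corals were unstressed. The recorded endpoints can be unmoved by about fifteen times the DMF used, whereas ejection of digestive mesenterial filaments can begin below it.

Hence make k equal to 1 by retesting without solvent. Stir an excess of each ingredient in seawater, in glass at test temperature, for 48 h or longer. Rest it at least an hour and withdraw the clear central 80% by glass pipette. Dilute from this maximum, with spacing from a pilot, because bleaching and death can lie hundreds-fold apart. House six fragments per group individually.

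Second, E inherits any concentration error. Replace solutions at 48 h, assay them before and after use, and shorten the interval if over 20% disappears. Where recovery, 100 × measured/nominal, lies outside 80–120%, fit against measured means.

Third, E depends on a trustworthy response. Take each fragment's greyscale gain between standardized photographs and compute 100 × (value − minimum)/(maximum − minimum) over the experiment. This is a relative scale and does not measure pigment lost. Copper at a nominal 38 µg/L should cause bleaching while sparing survival and Fv/Fm. Proposed negative-control criteria are full survival, tissue loss in no more than one fragment, initial Fv/Fm of 0.45 or above, and bleaching up to 30%. Then fit E and prefer the larger M, allowing for uncertainty.

If DMF cannot be eliminated, use a uniform dose of roughly 6 µL/L or less. Evidence from one laboratory establishes no safe level, so score ejection and deep polyp retraction by stereomicroscope in carrier and seawater blanks. A carrier excess calls for less solvent and makes the ranking provisional.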